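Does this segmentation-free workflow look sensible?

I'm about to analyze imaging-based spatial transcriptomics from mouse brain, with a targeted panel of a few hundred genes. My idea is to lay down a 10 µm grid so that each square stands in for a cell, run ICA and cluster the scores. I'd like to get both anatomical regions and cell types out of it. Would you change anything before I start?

Best answer: I'd change the grid to 40 µm. With data like yours, ICA on 10 µm squares can hand back lots of components that each represent just one gene, when you want sets of markers that identify a population. Think roughly one in three, versus one in ten or fewer on wider grids. Those proportions rest on little tissue, so count your own: a gene contributes if its loading has an absolute z-score of at least 3.

You might expect big squares to hide scattered cells, but astrocyte, microglial and endothelial signatures still come through at 40 µm, along with the regions. What you give up is spatial sharpness.

If that matters, put one section through exactly the same ICA and clustering at 10, 20 and 40 µm. Don't skip 20, since most of the reduction in one-gene components has happened by then. Don't just pick the lowest count, either. Use the smallest squares for which your expected cell types still have several markers that belong together and the clusters remain recognizable.

Nothing in your question calls for fine detail, so go with 40 µm.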